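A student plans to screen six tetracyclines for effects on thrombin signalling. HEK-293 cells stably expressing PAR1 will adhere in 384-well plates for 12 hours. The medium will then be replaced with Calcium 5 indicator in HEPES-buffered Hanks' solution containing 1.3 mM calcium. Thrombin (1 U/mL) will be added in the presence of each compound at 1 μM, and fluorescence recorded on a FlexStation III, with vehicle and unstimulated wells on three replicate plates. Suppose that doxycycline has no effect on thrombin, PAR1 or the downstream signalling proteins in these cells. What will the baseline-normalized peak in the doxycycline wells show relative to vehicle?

Suppose we wrongly called doxycycline an inhibitor, although vehicle and unstimulated wells looked fine. We would need an effect of the compound on the readout itself, since neither control contains it.

Calcium chelation is the first candidate. But we have 1 μM drug against 1,300 μM calcium, so even two ions per molecule would remove only about 0.15%. The early PAR1 peak also comes mainly from intracellular stores. Inside the cell, doxycycline is a weak calcium binder competing with magnesium, cellular buffers and a much higher-affinity indicator. We would need far more drug to dent the peak.

Next we consider optical interference, since extra background would lower a baseline-normalized signal. Doxycycline absorbs mainly in the ultraviolet and violet, whereas we excite near 485 nm and read near 525 nm. At 1 μM over a path of a few millimetres, absorption is negligible, and its fluorescence should be too. A doxycycline-only well would confirm that cheaply.

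Neither route is large enough to mislead us here. We expect the usual rapid thrombin response, with a normalized peak at about 100% of vehicle, within well-to-well scatter and well above the unstimulated wells.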